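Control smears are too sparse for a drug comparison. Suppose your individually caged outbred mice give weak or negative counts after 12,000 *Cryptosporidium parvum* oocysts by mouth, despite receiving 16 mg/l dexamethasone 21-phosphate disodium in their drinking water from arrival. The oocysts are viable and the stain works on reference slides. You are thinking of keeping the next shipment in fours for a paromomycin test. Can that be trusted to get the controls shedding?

Most people would first add more individually caged mice, but that only supplies more weak controls. Under single housing, around a third or more show nothing on smears, and counts are far lower than in groups, leaving the drug little to act against.

Yes, housing in fours is dependable at your dose and steroid regimen. Nearly all grouped mice shed, although the reason housing matters is unknown. Large differences between cagemates will remain and do not mean that the change has failed.

Form the groups on arrival and maintain them throughout. Sample each mouse on several days, either directly or during about 10 minutes in a 1-L plastic beaker, and average its counts. Because cagemates are correlated, multiply the sample size for independent mice by 1 + 3ρ, where ρ is the within-cage correlation. Base these figures on grouped controls, from a small pilot if necessary.

Go ahead with fours, randomize several cages to each arm, and test paromomycin on the cage means.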